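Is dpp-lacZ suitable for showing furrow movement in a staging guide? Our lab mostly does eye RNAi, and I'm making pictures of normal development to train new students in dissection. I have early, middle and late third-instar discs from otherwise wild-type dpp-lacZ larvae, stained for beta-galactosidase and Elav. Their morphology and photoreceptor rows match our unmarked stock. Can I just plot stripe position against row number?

Yes. The time to worry about this reporter is when it shares an animal with a partial knockdown or hypomorph. Tissue already close to failing can be tipped over by something healthy discs tolerate, so those experiments need a comparison with and without the insertion.

Your larvae are otherwise wild type, and they develop normally in the very background you want to describe. No extra crosses are needed. Measure from the posterior margin to the stripe's anterior edge along the midline, keep mounting consistent, and plot that distance against Elav rows.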